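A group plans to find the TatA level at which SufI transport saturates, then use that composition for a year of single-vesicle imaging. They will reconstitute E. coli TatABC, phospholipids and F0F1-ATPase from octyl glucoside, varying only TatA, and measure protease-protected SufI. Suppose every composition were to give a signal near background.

**1. Would a flat curve show that the lowest TatA level is enough?**

No. These proteoliposomes lack sufficient MPIase, a glycolipid, and are essentially inactive even with abundant TatA.

**2. What makes the titration informative?**

Fuse every preparation with liposomes carrying purified MPIase and diacylglycerol, each at 5% of final phospholipid. Keep a diacylglycerol-only fusion as the negative control.

**3. Which measurement should decide the imaging composition?**

Use total protected SufI, including precursor, since transport can occur without cleavage. Choose the lowest TatA level that gives near-maximal transport with MPIase present.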